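The transporter OCT1 can bind drugs from either side of the membrane. A second substrate supplied outside can unexpectedly delay export of a preloaded drug, possibly by building up inside and taking its binding site.

On nutrient agar, a thickly growing fungus shows little of the pigment that a nearby bacterium induces in sparse growth, possibly because the inducer is spread among too many cells. Both weak responses may reflect crowding around a limited resource.

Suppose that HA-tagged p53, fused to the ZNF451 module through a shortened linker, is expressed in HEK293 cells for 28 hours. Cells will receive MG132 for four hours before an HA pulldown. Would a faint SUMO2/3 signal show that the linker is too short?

Here too, a treatment increases competition, so a working system could read low.

| Resource | Intended user | Rival |
|---|---|---|
| OCT1 | Preloaded drug | Second substrate |
| Inducer | Fungal cell | Additional cells |
| SUMO2/3 | Fusion | Undegraded proteins |

A sound linker could thus be rejected. MG132 can weaken module-driven modification, probably by locking up free SUMO2/3, so omit it when judging the construct. Because other laboratories' findings are mixed, check SUMO2/3-to-HA ratios with and without 20 µM drug. Define background using a module with both SUMO-interacting motifs mutated, as single mutants can remain active in cells.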